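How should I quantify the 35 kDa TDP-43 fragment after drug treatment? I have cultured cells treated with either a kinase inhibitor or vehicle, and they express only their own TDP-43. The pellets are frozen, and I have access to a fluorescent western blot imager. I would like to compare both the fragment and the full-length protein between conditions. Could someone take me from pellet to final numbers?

The choice that matters most is the primary antibody, and I would begin with Abcam ab57105, a mouse monoclonal. Many people pick the rabbit polyclonal Proteintech 10782-2-AP because its immunogen overlaps the fragment. It is fine for full-length protein, but it can miss the fragment at basal levels. That pushes you towards a false negative, since GSK3 inhibition, for example, can more than halve the fragment with little change in full-length protein.

1. Lyse in RIPA and clear by centrifugation. Plan on four to six biological replicates for an effect of that size.
2. Separate on a 4–12% gel and wet-transfer to PVDF.
3. Apply ab57105 at 1:1,000 overnight at 4°C, then a near-infrared anti-mouse secondary. Include a loading control.
4. Take an unsaturated image of the 43 kDa band, then an overexposed view to locate the fragment.
5. Check that the vehicle fragment could lose over half its signal and remain measurable. If it is absent, question the antibody before deciding there is no cleavage. Longer exposure raises background too.
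6. Measure each band from raw data in which that band is unsaturated. Make sure full-length signal does not bleed into the fragment box, and subtract local background.
7. Calculate full-length/loading control, fragment/loading control and fragment/full-length, dividing each by its vehicle value. If the fragment ratios agree, a normalisation artefact is less likely.
8. If you can spare cells, confirm that TDP-43 knockdown weakens the band. A caspase-generated fragment should also rise with staurosporine and fall with Q-VD-OPh.

This antibody advice has limited support and results differ between labs, so compare the two on your own cells, particularly with a new lot or another membrane. Also remember that cleared lysate contains only soluble protein. A fainter band could mean less cleavage, faster clearance or aggregation.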